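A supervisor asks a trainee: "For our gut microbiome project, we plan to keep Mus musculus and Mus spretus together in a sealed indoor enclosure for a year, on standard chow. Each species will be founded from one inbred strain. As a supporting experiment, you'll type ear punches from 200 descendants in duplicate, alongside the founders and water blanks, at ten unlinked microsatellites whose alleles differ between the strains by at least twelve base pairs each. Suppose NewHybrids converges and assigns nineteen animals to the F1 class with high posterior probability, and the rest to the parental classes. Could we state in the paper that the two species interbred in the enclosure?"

I need to work out whether anything other than interbreeding could produce nineteen F1 calls. Each founder strain is inbred and the alleles differ at all ten loci, so an F1 should be heterozygous at every marker and a parental animal at none. I could read that directly from the traces, which means the result hardly depends on the priors in NewHybrids.

Could a typing artefact make a pure animal look like that? Stutter usually falls a repeat or two from the true peak, so it won't plausibly create the other strain's allele at least twelve bases away at ten loci. Null alleles and dropout would hide heterozygotes. Shared ancestral alleles can confuse studies of wild mice, but here I have typed the founders, and the sealed enclosure excludes immigrants.

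Mixed DNA from the two species would mimic an F1, so I should take that more seriously. Duplicates and water blanks would expose sporadic pipetting errors or contaminated reagents. Carryover on the ear punch could survive duplication, but a trace of tissue should give faint, variable extra peaks. It would hardly give convincing heterozygotes across the panel in nineteen animals while leaving the other 181 parental. Swapped labels cannot create a hybrid genotype at all.

The biology also fits, since these species produce viable hybrids in captivity. I might wonder about the absence of later generations after a year, but F1 males are sterile, which rules out F2s, and backcrosses require F1 females to have matured and bred successfully before sampling. A first backcross has only a one in 1,024 chance of being heterozygous at all ten unlinked loci, and even a misclassified backcross would still demonstrate interbreeding. The nineteen could come from just a few litters, but the claim needs only one successful cross.

I see no realistic risk that this result would be spurious. Yes, we could state that the two species interbred in the enclosure.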